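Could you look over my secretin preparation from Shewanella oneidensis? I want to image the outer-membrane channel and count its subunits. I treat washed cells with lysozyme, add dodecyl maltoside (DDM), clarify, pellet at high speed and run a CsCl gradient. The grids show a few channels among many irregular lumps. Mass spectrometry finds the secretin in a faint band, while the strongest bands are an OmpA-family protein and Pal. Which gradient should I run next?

Move the lysozyme step before adding any gradient. Both contaminants bind peptidoglycan, which is poorly accessible in intact cells. Surviving fragments probably tie them into particles that pellet and band with your channel.

1. Lyse cells on ice for 45 minutes in buffered 1% DDM with nuclease, 5 mM MgCl₂ and protease inhibitors.
2. Clarify at 10,000 × g for 25 minutes, then pellet the supernatant at 140,000 × g for 40 minutes.
3. Resuspend in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Incubate for 15 minutes at 37 °C. This is the key change, because the wall is now exposed and concentrated.
4. Repeat the high-speed spin. Freed proteins should stay in the supernatant, so take only the pellet to your CsCl gradient.

Support for this order is qualitative and comes from one species, with the fragments inferred. Split a harvest, run both orders and check whether secretin becomes a dominant band. If it degrades, digest cooler for longer.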